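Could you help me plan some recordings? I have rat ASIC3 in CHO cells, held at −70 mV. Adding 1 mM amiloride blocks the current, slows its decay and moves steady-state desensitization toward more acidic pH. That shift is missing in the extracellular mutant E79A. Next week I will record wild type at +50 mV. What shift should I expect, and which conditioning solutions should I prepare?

The usual approach assigns gating effects to an extracellular site and carries the shift over unchanged, which can overestimate it about fivefold. Expect only about 0.1 pH units. Positive voltage drives charged amiloride from the pore, where it probably obstructs desensitization. Slower decay persists, so it cannot predict the shift. E79A alters desensitization even without drug and need not mark a binding site.

Space your solutions 0.05–0.1 units apart around the control midpoint, keeping some acidic ones in case the shift survives. From pH 8, condition for 20 seconds with or without amiloride, then test at pH 6 without it. Check longer conditioning too, since amiloride slows equilibration. Interleave both voltages, using identical calcium and pipette solutions.

Fit normalized current to 1/[1 + 10^(n(pH50 − pH))] with n free, and compare control-minus-drug midpoints. Measure block and decay separately at each voltage. If the shift fades along with block, that supports a pore contribution, although it does not prove the site.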